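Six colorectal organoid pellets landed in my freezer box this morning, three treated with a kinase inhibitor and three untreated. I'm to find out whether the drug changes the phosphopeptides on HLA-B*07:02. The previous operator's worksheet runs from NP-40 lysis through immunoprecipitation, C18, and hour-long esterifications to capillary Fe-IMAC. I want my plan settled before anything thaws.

The C18 step worries me most. NP-40 will stick to it, elute with my peptides, and suppress their ions, while hydrophilic peptides may never bind. Uneven losses could even resemble a drug effect.

A hydrophilic interaction (HILIC) tip should hold the peptides and let detergent through. I'll pack 10 µL of polyhydroxyethyl aspartamide and condition it in 90% acetonitrile buffered with 20 mM ammonium formate at pH 3. Each dried eluate gets 10 µL of 200 mM ammonium formate, then 90 µL acetonitrile. After loading comes a 100 µL wash in conditioning solvent, and then I'll elute twice using 100 µL of 50% acetonitrile/0.2% acetic acid.

Two other lines need editing. I'll supplement lysis with 100 U/mL Benzonase and 2 mM MgCl₂, or DNA may stall the IMAC flow. I'll also cut each of the two methanolic HCl treatments to 15 minutes, as an hour invites unwanted products.

I don't know how much phosphopeptides will gain, since the evidence is sparse. I'll spike standards before cleanup and test any spare eluate both ways.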